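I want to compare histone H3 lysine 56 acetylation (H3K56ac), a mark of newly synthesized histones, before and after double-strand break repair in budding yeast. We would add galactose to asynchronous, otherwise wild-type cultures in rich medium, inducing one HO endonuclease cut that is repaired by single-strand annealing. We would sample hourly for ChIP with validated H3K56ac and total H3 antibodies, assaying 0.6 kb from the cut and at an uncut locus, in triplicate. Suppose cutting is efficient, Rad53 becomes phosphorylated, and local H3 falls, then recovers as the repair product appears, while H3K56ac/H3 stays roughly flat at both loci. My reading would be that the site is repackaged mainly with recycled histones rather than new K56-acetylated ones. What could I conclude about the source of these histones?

I'll start with whether the H3 recovery represents repackaging. Resection removes a DNA strand, and annealing deletes the sequence between the repeats, so the amplicon must survive in the product. Recovery alongside product formation, with efficient cutting, suggests that it does. Dividing by total H3 handles occupancy, and validated antibodies address specificity.

Next I'll follow a new H3 molecule. Rtt109 acetylates it on K56 before deposition, with help from Asf1. Once it is in chromatin, Hst3 and Hst4 can remove that acetyl group, chiefly in G2/M. A new histone then looks exactly like an old one. A persistent break holds cells in G2/M, and my samples are an hour apart, so deposition followed by erasure could easily go unseen.

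Does Rad53 phosphorylation rescue the interpretation? Checkpoint signalling promotes Hst3 loss, which should protect the mark. But phosphorylation doesn't tell me how much deacetylase activity remains after one cut, and repackaging coincides with repair, when the checkpoint begins switching off. I can't assume protection at the moment I need it.

What if protection is strong? Then cells passing through S phase on their way to arrest keep the mark on histones deposited genome-wide, and locally recycled histones could carry it too. I'd expect the uncut locus to rise in that case. Its flatness gives me no evidence that the mark has been stabilized, and since it isn't undergoing reassembly, it can't show that fresh deposition would be detectable.

So recycling predicts a flat ratio, but so does deposition of new histones followed by deacetylation, particularly with asynchronous repair diluting any brief peak. Deleting HST3 and HST4 wouldn't separate these cleanly, because old histones would then be heavily acetylated as well.

I would conclude that H3 occupancy returns without detectable net K56ac enrichment, and that the histones' source remains undetermined. To assign it, I'd use an H3 epitope-tag switch triggered before cutting, then compare old and new tags at both loci.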